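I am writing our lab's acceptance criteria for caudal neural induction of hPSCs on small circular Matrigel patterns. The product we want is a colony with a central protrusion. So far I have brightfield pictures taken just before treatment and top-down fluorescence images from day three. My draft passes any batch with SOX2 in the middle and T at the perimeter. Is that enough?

That rule would also pass domes, which usually have the same marker arrangement. Put your main checkpoint before treatment, because confluent islands rarely protrude.

In brightfield, divide the cell-covered area by the island area. Add SB431542 and CHIR99021 when most islands have reached about half coverage or more and bare matrix remains. Replace batches that are already full, using fewer cells. On day three, require confocal side views showing a localized protrusion on a flat base.

The ideal coverage is unsettled, so compare roughly 50%, 70%, 90% and full coverage before tightening the criterion.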